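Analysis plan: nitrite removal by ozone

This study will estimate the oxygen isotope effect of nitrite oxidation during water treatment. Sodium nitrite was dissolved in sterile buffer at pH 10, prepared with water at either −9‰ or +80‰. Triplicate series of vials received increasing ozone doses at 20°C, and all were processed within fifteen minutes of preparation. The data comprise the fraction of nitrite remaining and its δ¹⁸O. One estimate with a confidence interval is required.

Both waters will be analysed together. Fitted effects can drift with water δ¹⁸O when nitrite exchanges oxygen rapidly with water, as it can with active cells or in acid, and that would call for fitting several water levels individually. These vials were sterile and alkaline, so exchange over minutes is negligible.

We will therefore use the standard Rayleigh regression, δnitrite ≈ δinitial − ε ln f, where f is the fraction remaining and positive ε is normal. We will inspect residuals and report one ε with a 95% interval that accounts for replicate series.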